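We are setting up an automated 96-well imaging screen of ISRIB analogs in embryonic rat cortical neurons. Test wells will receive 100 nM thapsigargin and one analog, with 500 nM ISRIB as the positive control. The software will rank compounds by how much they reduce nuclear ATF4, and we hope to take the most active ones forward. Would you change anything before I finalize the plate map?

Ranking by ATF4 loss is the standard design, but here it could discard active compounds along with your positive control. In these neurons, at your doses, ISRIB rescues some translation while ATF4 remains close to fully induced.

Add a sister plate for protein synthesis. After five hours of treatment, give 50 µM homopropargylglycine for 30 minutes in methionine-free medium, detect it by click chemistry, and have the imager score individual neurons. Fix the ATF4 plate at six hours and score the nuclei of MAP2-positive cells. Put vehicle, thapsigargin-only and thapsigargin-plus-ISRIB wells on both plates.

Is that certain to work? You can rely on the labeling to measure new protein, and on recovered synthesis as evidence of activity even when ATF4 holds steady. You cannot assume that your cultures will show the same split, because labs get differing results. Run the three controls through both assays first. If ISRIB raises synthesis and spares ATF4, rank the analogs by translation recovery and record ATF4 alongside it.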